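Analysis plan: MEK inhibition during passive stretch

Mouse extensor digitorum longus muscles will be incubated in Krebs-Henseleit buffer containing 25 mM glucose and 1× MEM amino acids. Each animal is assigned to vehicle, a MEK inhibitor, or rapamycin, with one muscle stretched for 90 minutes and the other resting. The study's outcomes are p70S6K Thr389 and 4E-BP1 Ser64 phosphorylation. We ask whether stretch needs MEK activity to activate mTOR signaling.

The bath would be a concern if we were measuring protein synthesis, because this buffer can conceal a stretch-induced increase that high-glucose DMEM supports. Both of our outcomes are phosphorylation measurements, for which supplemented buffer is adequate. We will proceed with it as designed.

For each site, we will normalize the phosphorylated signal to the corresponding total protein and analyze log values. The model will include stretch, treatment, and their interaction, with mouse as a random effect. Total 4E-BP1 will also be presented alone, since a decrease would exaggerate its ratio.

Each stretched muscle will be compared with its identically treated resting partner. MEK inhibition can lower basal p70S6K phosphorylation, so a fainter band after stretch does not establish blockade. The primary contrast is the stretch response under MEK inhibitor versus that under vehicle, reported with a 95% confidence interval. Rapamycin at 150 nM should eliminate the responses at both sites, verifying their dependence on mTOR. Our conclusions will concern signaling.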